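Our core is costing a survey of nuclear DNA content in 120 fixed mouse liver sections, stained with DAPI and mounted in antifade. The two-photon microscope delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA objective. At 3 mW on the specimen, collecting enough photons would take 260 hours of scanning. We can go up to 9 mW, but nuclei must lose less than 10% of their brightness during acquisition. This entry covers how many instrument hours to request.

Most people would first assume that signal follows power squared and bleaching follows power cubed. That predicts 27 times faster fading at 9 mW and triple the bleaching per image, so they request all 260 hours. Bleaching exponents differ between dyes, however. For fixed DAPI under these conditions, expect one above 1 but no higher than 2, and a signal exponent near 1.7.

1. Make a provisional estimate. With power ratio r, bleaching exponent b and signal exponent s, fading per frame scales as r^b, frames as r^(−s) and bleaching dose at equal counts as r^(b−s). Tripling gives 3–9 times faster fading, up to 6.5 times fewer frames and 0.5–1.4 times the dose. Plan on the upper end. The evidence is thin and these doses are calculated, so complete the remaining steps before booking.
2. Use spare stained sections in the survey's mountant, because DNA binding and antifade agents change dye behaviour.
3. Measure signal per frame, S, against power at the specimen, and fit s on logarithmic axes below any flattening. Return to low power afterwards, since recovery indicates saturation and lasting loss indicates bleaching. Saturation is possible above roughly 7 mW, and a merely fivefold signal gain could mean 1.8 times the dose.
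4. Record decays on fresh fields at 3, 6 and 9 mW, correcting for laser drift so that it is not mistaken for fading. Fit the rate per frame, k, using initial slopes if decays are nonexponential. The slope of log k against log power gives b.
5. Compare k/S, because it measures bleaching per detected photon. Choose the fastest setting whose N frames keep the loss, 1 − exp(−kN) for exponential decay, below 0.10.
6. Inspect finished images at matched counts for signal loss, damage and shifts in DNA content, since these would bias the survey.
7. Divide 260 hours by the measured signal gain and add handling time. If 9 mW passes, expect roughly 40–55 scanning hours.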